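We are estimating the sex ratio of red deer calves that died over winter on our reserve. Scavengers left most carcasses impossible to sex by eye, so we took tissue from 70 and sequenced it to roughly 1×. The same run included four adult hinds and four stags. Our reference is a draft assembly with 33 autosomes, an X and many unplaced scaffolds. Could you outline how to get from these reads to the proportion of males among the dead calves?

Use X coverage relative to the autosomes, called Rx, and calibrate the decision boundaries on your own deer. That calibration matters more than extra depth.

With an imperfect reference, both sexes can fall short of the theoretical 1.0 and 0.5. Sheep mapped to Oar_v4.0, for instance, run near 0.74 and 0.42 even with good modern DNA. Human criteria, which demand an interval above 0.80 or below 0.60, then accept males while leaving ordinary females unassigned. In your project, that would masquerade as male-biased mortality.

1. Map calves and adults through one pipeline with one quality filter, such as mapping quality 20.
2. For every chromosome, calculate mapped reads divided by length. Form 33 ratios by dividing the X result by each autosomal result.
3. Take their mean as Rx. The interval is Rx ± 1.96 × SE, where SE is their standard deviation over √33.
4. Graph every animal and look for two separate groups. Only then apply k-means with k = 2, because it will split even a single-sex sample. If the calves form one group, identify it from the adults.
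5. Check that the higher center is about double the lower, with the hinds in the higher group and the stags in the lower. Accept the higher group as XX even if it is far short of 1.0.
6. Choose two boundaries within the gap, with space between them. Call XX when the whole interval clears the upper boundary and XY when it lies beneath the lower. The provisional sheep values are 0.65 and 0.50, but they are not established for deer. If your groups center near 1.0 and 0.5, the conventional ones will do.
7. Leave other calves undetermined, and investigate any outside both groups for mixed tissue or a chromosomal abnormality.
8. Report males as a fraction of assigned calves, with a binomial interval and the number undetermined.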